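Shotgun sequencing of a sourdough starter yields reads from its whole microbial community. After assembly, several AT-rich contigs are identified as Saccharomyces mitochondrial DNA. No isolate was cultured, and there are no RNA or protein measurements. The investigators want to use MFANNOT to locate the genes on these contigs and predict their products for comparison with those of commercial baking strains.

Consider how such a contig is built. A gene begins at AUG, and the DNA before it consists mostly of A and T. If each makes up a fraction p of the bases, a random triplet reads AUA with probability p³, about the same as for the stop UAA. Walking upstream in frame, we will therefore often meet AUA before a stop.

Under table 3, MFANNOT can take that AUA as the start, although AUA initiation is not established in yeast mitochondria. The added stretch contains no stop, so the lengthened gene looks intact.

We thus need a setting that excludes these starts while preserving the stops. In MFANNOT, table 4 does both, so the first step is to define coordinates with `-g 4`.

The yeast, however, still reads CUN as threonine and internal AUA as methionine, and table 4 gets both wrong. It follows that we must discard MFANNOT's proteins, join the exons, and translate and label them with table 3. The resulting AUG starts should align with those of curated homologs.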